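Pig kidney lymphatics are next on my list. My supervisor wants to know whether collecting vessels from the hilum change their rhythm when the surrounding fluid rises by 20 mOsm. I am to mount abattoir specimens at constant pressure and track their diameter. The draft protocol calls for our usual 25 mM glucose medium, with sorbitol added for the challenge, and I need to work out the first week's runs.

If I rushed this and saw slowing, I'd call it osmotic without having separated osmolarity from the solute. Sorbitol itself slows lymphatics in excised rat diaphragm. Whether that extends to pressurized pig vessels is unsettled, so I'll treat it as suspect and order mannitol.

My baseline needs thought too. Mouse popliteal vessels contract less often in 23 mM glucose than in 5 mM, and our medium exceeds that. My first runs will compare our level with about 5 mM, so that I can fix a concentration that leaves the rhythm unsuppressed.

I can't borrow the rat diaphragm's 20-minute mannitol window for a pig. I'll run time-matched vessels with and without mannitol at equal osmolarity, looking for a stretch where their rates agree. Early divergence would send me to another dose or osmolyte. Nor will I require slowing as proof that the challenge worked, since added mannitol slows rat diaphragm vessels but not mouse popliteal ones.

Then each vessel gets five baseline minutes and one 20 mM mannitol increase, with salts and glucose unchanged, all inside my measured window.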